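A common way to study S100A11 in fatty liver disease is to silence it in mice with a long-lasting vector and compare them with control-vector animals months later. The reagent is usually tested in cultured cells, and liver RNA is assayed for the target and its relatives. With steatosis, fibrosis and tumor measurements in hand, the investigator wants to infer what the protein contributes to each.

Begin with what generates a group difference. The vector changes proteins, and those proteins change the tissue. Assigning the difference to S100A11 alone assumes that no accompanying loss explains it. Yet sustained silencing can partly deplete S100A10 protein. Its mRNA may stay normal, and its protein may survive several days of silencing in culture, so both routine checks can pass regardless.

It follows that the informative measurement is protein in the treated liver. Assay S100A11 and S100A10 by paralog-specific western blot and RT-qPCR in the same animals, allowing roughly eight per group. For each measurement, calculate

R = mean normalized treated value ÷ mean normalized control value.

For S100A10, a protein R clearly below 1 with an mRNA R near 1 suggests loss after transcription. Two low ratios suggest cross-targeting or transcriptional regulation.

Next, outcomes accumulate over time, while knockdown can weaken to about half within a few months. Calculate R both early and at the endpoint. Steatosis responds slowly, so an unchanged first month is no reason to stop.

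If S100A10 has fallen, each outcome has three components:

observed change = S100A11 effect + S100A10 effect + interaction.

For fibrosis, the second term is expected to be negative, enlarging the apparent benefit. For tumor number in fatty liver, it is expected to be positive, so a total near zero may conceal protection. Record volume separately, because it can shrink while number holds. For steatosis, results from different laboratories point in opposite directions. You must therefore find and report that sign yourself, using an S100A10-only knockdown group in the same model, preferably with matched depletion.

The unknown interaction rules out simple subtraction. Remove both extra terms by restoring S100A10 to control levels during S100A11 knockdown, and use a second shRNA to test for reagent-specific effects.

The depletion has little replication and no known mechanism, so it may be absent from your model. Until you demonstrate preservation or restoration, report effects of the knockdown treatment together with these three possible biases.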